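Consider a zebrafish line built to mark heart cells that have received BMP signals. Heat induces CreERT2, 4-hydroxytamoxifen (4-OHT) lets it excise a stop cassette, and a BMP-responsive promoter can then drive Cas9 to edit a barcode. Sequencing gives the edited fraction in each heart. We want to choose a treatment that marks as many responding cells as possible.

If each pulse unlocks a small fraction p, then n independent pulses unlock 1 − (1 − p)^n. Only pulses delivered before signaling ends count, which favors many, closely spaced. Three scattered shocks barely beat one.

Therefore, shock at 8 hours (37°C, 35 minutes), then maintain 10 µM 4-OHT until about 52 hours. From 24 hours, thermocycle embryos individually in 100 µl through 16 rounds (25 minutes at 37°C, 45 at 28.5°C), refreshing after four.

Editing may roughly quadruple without extra deaths, although deletions lengthen. Evidence is sparse, so check editing and survival against single-shock siblings.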